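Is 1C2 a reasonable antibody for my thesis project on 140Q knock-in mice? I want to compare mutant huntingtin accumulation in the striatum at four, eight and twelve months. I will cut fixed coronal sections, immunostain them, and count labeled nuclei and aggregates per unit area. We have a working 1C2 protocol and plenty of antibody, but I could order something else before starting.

Yes, 1C2 suits this job. The case where it lets people down is western blotting for soluble exon 1-sized huntingtin. In truncated 140Q knock-in brain, that band appears with mEM48 and is missed by 1C2, although reports from different labs are mixed and blot users should verify it with their own controls. You are staining fixed sections, where the two antibodies perform comparably. The blot result gives you no reason to switch.

Follow your existing protocol, including its usual antigen retrieval. Take sections from matching levels of the striatum, and put all three ages in each staining batch so that batch differences don't masquerade as age effects. Check background with wild-type sections and a section without primary antibody. Keep imaging settings and thresholds fixed, count blind to age, and tally diffusely labeled nuclei separately from distinct aggregates. Average the sections from each mouse before comparing groups.

Describe your counts as nuclear staining and aggregates of mutant huntingtin, and run the series with the 1C2 you already have.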